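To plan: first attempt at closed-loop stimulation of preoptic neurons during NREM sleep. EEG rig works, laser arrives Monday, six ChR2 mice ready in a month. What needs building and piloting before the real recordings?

The main job is a real-time NREM detector, which you can build before the mice are ready.

1. In week one, replay existing recordings, detecting high delta and low EMG in 2 to 4 second windows. Require 20 seconds of NREM and aim for 90% precision against manual scoring.
2. In week two, add laser triggering, recorded TTLs, a two-minute lockout and random sham triggers on half the detections. Calibrate fiber output and shield light leaks.
3. Next, pilot on a spare implanted, opsin-negative mouse, checking for artifacts, tangling and light-induced waking.
4. Habituate the six to tethers for a week, setting individual thresholds from 24-hour baselines.

Start with 10 ms pulses at 5 to 10 Hz and 2 to 5 mW for 60 seconds. Monitor body temperature, since preoptic stimulation can cause hypothermia, and arrange fluorophore-only controls now.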